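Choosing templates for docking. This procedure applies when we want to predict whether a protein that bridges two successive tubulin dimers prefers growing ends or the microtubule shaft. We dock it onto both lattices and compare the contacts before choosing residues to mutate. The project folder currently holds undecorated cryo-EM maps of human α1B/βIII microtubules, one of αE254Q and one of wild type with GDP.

Lattice spacing depends on which mutation traps GTP. Pure αE254Q expands about 0.8 Å, against 1.7 Å for the best mimic, so docking could miss a preference.

1. Start from 20% αE254Q and 80% αE254N, because Q alone curves and assembles too fast.
2. Adjust the proportion until growth speed equals wild type, since preparations vary.
3. Verify nucleation, stiffness and protofilament number, because untuned properties provide independent evidence.
4. Dock onto this blend's undecorated map, since EB3 alters spacing, and identify the template as a mimic.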